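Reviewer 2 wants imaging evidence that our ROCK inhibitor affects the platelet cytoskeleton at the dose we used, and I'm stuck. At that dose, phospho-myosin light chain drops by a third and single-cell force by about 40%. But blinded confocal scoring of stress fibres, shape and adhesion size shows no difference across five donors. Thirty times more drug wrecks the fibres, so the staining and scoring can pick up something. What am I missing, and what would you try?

You may not be missing anything biological. Platelets seem to need little myosin activity to build a normal-looking cytoskeleton, so force falls well before shape, alignment or adhesion length change. Your high dose shows that the scoring detects collapse, but mild inhibition is more likely to loosen the packing within fibres and adhesions.

I'd measure that packing by super-resolution. Compare vehicle, your dose and the high dose on number 1.5H coverslips, keeping the coating and timing matched to the force assay. Fix in 4% formaldehyde in cytoskeleton buffer for 10 to 15 minutes. By STED, measure background-subtracted phalloidin intensity across each bundle divided by its width, and myosin IIA cluster intensity. Both should fall. On parallel coverslips, image vinculin by dSTORM with Alexa Fluor 647 and cluster localisations within adhesions using fixed DBSCAN settings, looking for larger, sparser nanoclusters. Stain and image each donor's conditions together at identical settings, choosing one primary outcome beforehand.

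Packing is an indirect readout of force and may respond differently to ROCK inhibition than to direct myosin inhibition, so pilot two donors with 3 µM blebbistatin as a benchmark. Then aim for 20 to 30 cells per condition in all five, blinded and paired by donor.

Alongside that, stain for phospho-myosin light chain (Ser19) and total myosin IIA, with phosphatase inhibitors present, and measure their ratio within the fibres by confocal at fixed settings. This is the quickest route to a positive image, although the reviewer may see it as repeating your biochemistry. OrientationJ will put a number on alignment in your existing images, but expect little change.

The other possibility is that rigid glass and a late endpoint hide the effect. Fixing at 5, 15 and 30 minutes would reveal delayed fibre assembly, and imaging on your force substrate would test the role of stiffness.

If packing is also unchanged, report the differences with confidence intervals, show the high dose control, and state that this dose reduces contractility without detectably altering architecture. Your phosphorylation and force data already support that conclusion.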